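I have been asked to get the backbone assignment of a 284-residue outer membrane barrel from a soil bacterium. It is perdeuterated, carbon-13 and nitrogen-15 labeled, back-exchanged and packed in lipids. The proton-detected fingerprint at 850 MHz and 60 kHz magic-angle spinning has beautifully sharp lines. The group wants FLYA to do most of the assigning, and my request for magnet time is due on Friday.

Sharp or not, this many amides will overlap. The six standard CA, CO and CB 3Ds group carbons only through their amide peak, so automation might assign just a quarter of the chain. I will request those six plus one complete extra pair, which could roughly double coverage.

I will record (H)CANH first, then try the longer experiments briefly. If sensitivity permits, I want 4D (H)COCANH and (H)(CO)CACONH, perhaps nonuniformly sampled, so that each link rests on a CO and CA known to belong together. Otherwise I will take 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect neighboring nitrogens directly.

After defining the pair in FLYA's library, I will keep shifts that agree in at least eight of ten runs. Further spectra will probably add little, but the evidence is narrow, so I will rerun with subsets of my peak lists. Once coverage levels off, I will check every stretch against the spectra and extend by hand.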